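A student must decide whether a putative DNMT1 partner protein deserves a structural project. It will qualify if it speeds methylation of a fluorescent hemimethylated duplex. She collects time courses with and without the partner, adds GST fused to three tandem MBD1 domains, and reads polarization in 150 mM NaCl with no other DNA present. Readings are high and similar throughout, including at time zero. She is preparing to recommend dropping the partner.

**1. Do these readings justify dropping the partner?**

They do not. At this salt concentration, tandem MBD1 has almost no preference for product over substrate, probably because nonspecific electrostatic binding dominates. The high starting signal fits a probe that is already bound, so even complete methylation might change nothing.

**2. How should she repeat the experiment?**

She should detect at 400 mM NaCl with 1.5 µM MBD1 fusion. High salt exposes the preference, and plentiful protein offsets the lost affinity. Since salt inhibits DNMT1, she should omit NaCl during methylation, then mix each sample with an equal volume of 3 µM fusion in 800 mM NaCl. This also halts the enzyme and releases its DNA. Whether competitor DNA could replace the salt is unknown.

**3. What must she verify before deciding?**

Reports from different laboratories do not all agree, so she should confirm that 0–100% product standards give a linear rise after 10–15 minutes, with and without the partner. If separation is poor, she should titrate both duplexes to several micromolar fusion across 150 to at least 400 mM NaCl. Only calibrated rates can settle the partner's future.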